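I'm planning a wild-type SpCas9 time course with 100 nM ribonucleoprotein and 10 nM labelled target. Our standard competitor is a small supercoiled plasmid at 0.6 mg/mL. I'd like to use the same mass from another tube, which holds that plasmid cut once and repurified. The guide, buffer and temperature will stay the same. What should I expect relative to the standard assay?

Best answer: You're exchanging one competitor for another by weight while the enzyme supply stays put. That can go wrong whenever the replacement ties up more of the shared component, starving the reaction you measure. With Cas9, swapping plasmid for sheared genomic DNA drops the wild-type fast amplitude to about a fifth and leaves PAM-relaxed variants flat, which is easily mistaken for bad protein.

The replacement has to differ in some way that matters, though. For genomic DNA, the suspects are its diverse sequences and its abundant, ragged ends. Your two tubes hold identical sequence, and a single cut adds just two ends per molecule. The main change is topology, and linear and supercoiled forms of a plasmid inhibit PAM-relaxed Cas9 similarly at low doses, so they probably behave alike here too.

Expect roughly your standard curve, but confirm rate and plateau once beside the supercoiled stock. Use the linear stock at 0.6 mg/mL, with your usual time points and fit.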